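How much of a contact must you remove before it stops holding? The yeast proteasome's regulatory particle grips its core through three-residue tails. Clip one residue from the Rpt2 tail, and the complex still withstands a destabilising chaperone, possibly because the other two keep touching. Remove all three, and the tail's contribution appears. A small edit can leave an interface working.

**Exercise**

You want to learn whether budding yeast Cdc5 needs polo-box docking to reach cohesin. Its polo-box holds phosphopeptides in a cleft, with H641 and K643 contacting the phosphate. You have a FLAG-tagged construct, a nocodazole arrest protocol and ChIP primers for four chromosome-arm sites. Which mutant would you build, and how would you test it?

**Solution**

The mutant must represent no docking at all, and any contacts it spares may keep some binding alive. Changing only the phosphate "pincer" resembles clipping one tail residue, with the cleft left over like the remaining two. H641A/K643M in fact keeps roughly 50–70% of normal signal at cohesin sites, possibly through that cleft. Docking would look partly dispensable, although recruitment depends almost entirely on it.

Build the cleft allele W517F/V518A/L530A, which nearly eliminates recruitment, and express it from the native promoter. It cannot support growth, so keep a repressible wild-type copy. Arrest in G1, repress for about 30 minutes, and release into nocodazole under continued repression. Confirm equal protein levels, then compare mutant and wild-type ChIP/input after subtracting the untagged background from each.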